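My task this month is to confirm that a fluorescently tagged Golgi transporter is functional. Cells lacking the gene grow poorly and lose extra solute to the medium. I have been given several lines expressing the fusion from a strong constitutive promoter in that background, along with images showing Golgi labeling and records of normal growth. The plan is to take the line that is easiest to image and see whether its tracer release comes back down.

What would I conclude if release stayed high? The fusion might be dead, or it might work so abundantly that a barely visible fraction reaches the surface and probably exports solute there. Either can give knockout-sized losses, and good growth and Golgi labeling don't exclude the second. I'll therefore make two or more native-promoter lines, confirm roughly wild-type transcript levels, and compare their efflux with wild type and the knockout. Normal release there validates the fusion. I'll test overexpression separately, in wild-type cells against an empty vector.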